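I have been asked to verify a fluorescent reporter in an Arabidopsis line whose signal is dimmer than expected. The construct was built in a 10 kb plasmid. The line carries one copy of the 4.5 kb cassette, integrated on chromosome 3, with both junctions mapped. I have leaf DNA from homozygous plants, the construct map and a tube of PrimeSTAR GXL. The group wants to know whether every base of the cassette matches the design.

I will put one primer in the plant DNA on each side of the insertion and amplify straight across. That places every cassette base between the primers, where it will be copied from the sample.

Primer placement takes more thought when the target is a whole small circle. There, both primers must sit on sequence of interest, and a back-to-back pair hides about 50 bases. A closely spaced inward pair with GXL solves that by also yielding the full circle with internal copies of its binding sites. But this cassette is a single copy in a chromosome. Primers 130 bp apart would give me only 130 bp, and I have flanking DNA that I can afford to overwrite. Ordinary PCR is right.

First, I will choose unique sites about 200 bp outside each junction, giving an expected product near 4.9 kb.

Second, I will set up GXL buffer, 200 µM dNTPs and 0.25 µM of each primer, with enzyme and genomic template at the manufacturer's recommended amounts. I will run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 5 minutes. Wild-type DNA and water will be my controls.

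Third, I will check the products on a gel. The homozygous line should give the long band, wild type should give the small empty-site band, and water should give nothing.

Fourth, I will purify and sequence the long product, trim the primers and assemble it as a linear molecule.

Finally, I will align the assembly to the design and map the reads back, looking for substitutions, small indels and abrupt depth changes that could mark deletions. I will confirm any difference in a fresh PCR before suggesting that it explains the dim signal.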